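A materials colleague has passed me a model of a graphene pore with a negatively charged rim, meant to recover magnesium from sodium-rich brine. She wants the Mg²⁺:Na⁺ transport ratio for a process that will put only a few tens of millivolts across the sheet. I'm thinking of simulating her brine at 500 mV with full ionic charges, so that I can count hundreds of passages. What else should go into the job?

I'd be measuring at one voltage and advising her about a far smaller one, with divalent and monovalent ions competing for the same opening. That can go badly wrong. In a CaV1 channel model, merely doubling 100 mV turns a strong calcium preference into about equal passage of calcium and sodium. Graphene might behave differently, but hundreds of events at 500 mV won't tell me whether it does.

Separate runs in each salt won't settle it either, since the CaV1 collapse occurs despite linear single-salt curves over the physiological range. I need her actual mixture at a low voltage. I'll pair 500 mV with 50 mV, setting each by field times box height, and run until both crossing ratios have useful confidence intervals. Using 300 mV as the reference could give false agreement, with the preference gone in both.

I'll keep 500 mV only if the ratios match and the intervals are tight. If magnesium is clearly more favored at 50 mV, the remaining computer time goes there, and that is the ratio I'll send her.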